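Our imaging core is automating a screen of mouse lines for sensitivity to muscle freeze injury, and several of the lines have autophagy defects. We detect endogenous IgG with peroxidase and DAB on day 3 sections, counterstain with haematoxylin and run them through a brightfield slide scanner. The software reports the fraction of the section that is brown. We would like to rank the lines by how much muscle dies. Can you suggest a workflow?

Your software needs to judge each fibre's appearance and surroundings as well as its colour. Brown means that IgG got in. Where autophagy is weakened, that can happen over most of a muscle without evident death, so your ranking could put the most permeable line first even if it loses little tissue.

1. Add uninjured animals and a harvest near day 6 for every line.
2. Scan complete sections with IgG, the nuclear counterstain and laminin in a second colour. Align serial sections stained with H&E and for embryonic myosin. Avoid mouse primaries, whose detection would also pick up the IgG inside fibres.
3. Calibrate DAB positivity and fibre size against each line's own uninjured tissue. Otherwise, naturally small fibres may look shrunken.
4. Train the classifier on blinded annotations, and spend most of your effort here. Label brown fibres **leaky** if they have normal dimensions and outlines, nuclei at the edge and no infiltrating cells around them. Label brown fibres that are ringed or invaded by cells, often small or distorted, **necrotic**. Add classes for unstained normal, regenerating and ambiguous fibres. Do not use internal dystrophin or nNOS as proof of death, because leaky fibres show both.
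5. Export 100 × class count / total fibres for each animal, and rank on the necrotic class.
6. Export the infiltrated area and its necrotic fibres per square millimetre as well. A leaky line may also have denser necrosis, through either greater death or delayed removal.
7. Validate against the equivalent region at day 6. Surviving tissue should contain full-sized, unstained fibres with peripheral nuclei and a dystrophin rim, possibly faint. Replaced tissue should contain small, centrally nucleated fibres expressing embryonic myosin. Fading DAB alone settles nothing.

Support for this approach is limited to cardiotoxin injury in one line, so pilot it by eye. Wherever brown fibres stay inside the infiltrated lesion, a plain positive count will do.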